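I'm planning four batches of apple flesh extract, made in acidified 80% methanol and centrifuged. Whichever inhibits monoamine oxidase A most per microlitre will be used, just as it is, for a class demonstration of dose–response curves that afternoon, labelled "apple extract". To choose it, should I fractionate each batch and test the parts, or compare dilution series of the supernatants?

A supernatant gives you one number for many ingredients, which causes trouble once that number is ascribed to just one of them. Calipers on a mouse's cheek exaggerate a small tumor in this way, because they span muscle too. Apple extracts like yours carry thaumatin-like protein, which runs near 33 kDa on gels, and the protein fraction inhibits monoamine oxidase A. A claim about polyphenols would therefore require separating it out.

You, though, will use the whole extract and describe it as such. Any inhibition from protein is part of the potency that you want, so it cannot make you pick the wrong batch.

Compare the supernatants directly. Run identical dilution series against matched solvent blanks, and take the batch that halves enzyme activity with the smallest volume.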